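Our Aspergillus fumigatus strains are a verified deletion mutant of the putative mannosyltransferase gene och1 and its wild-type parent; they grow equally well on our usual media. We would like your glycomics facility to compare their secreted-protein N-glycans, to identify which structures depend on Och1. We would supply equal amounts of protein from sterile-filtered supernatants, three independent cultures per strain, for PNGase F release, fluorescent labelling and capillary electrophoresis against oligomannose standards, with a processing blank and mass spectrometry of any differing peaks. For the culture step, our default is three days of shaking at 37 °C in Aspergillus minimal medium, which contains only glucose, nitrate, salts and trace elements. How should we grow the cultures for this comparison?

The electropherogram will show the glycans left on soluble proteins at harvest. That reflects what the fungus made, what the medium contributed and what survived in the flask.

I'll start with the medium. Yeast extract could supply mannoproteins resembling the very structures I'm looking for, but glucose, nitrate and salts cannot. Equal growth makes a gross difference in culture stage unlikely, and replicates, the blank and mass spectrometry cover stray peaks. A difference in minimal medium should therefore be interpretable.

But could an Och1-dependent structure be missing from both samples? By analogy with yeast, I expect Och1 to initiate an outer mannose chain, so the comparison only works if the wild type makes and secretes extended glycans in these cultures. Nutrition changes which proteins are secreted and can change their processing. Nothing here establishes that minimal medium elicits the extensions, and equal growth is just as compatible with Och1 being idle. Matching profiles would leave me stuck, however many replicates agreed. A rich medium would sample a different secretome, although it would not guarantee extension, and its own glycoproteins would have to be removed first.

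Then there is survival. After three days at 37 °C, glucose may be exhausted, with autolysis releasing intracellular glycoproteins and secreted mannosidases trimming chains. That could make different glycans converge, and loading equal protein would not correct it. Harvesting earlier reduces this risk, at the cost of perhaps needing more culture volume.

So I would not rely on the three-day minimal culture alone. I'll ask for three cultures per strain in both minimal medium and a rich medium ultrafiltered before inoculation, with uninoculated rich medium carried through as the processing blank. All cultures should be harvested during active growth, while glucose remains.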